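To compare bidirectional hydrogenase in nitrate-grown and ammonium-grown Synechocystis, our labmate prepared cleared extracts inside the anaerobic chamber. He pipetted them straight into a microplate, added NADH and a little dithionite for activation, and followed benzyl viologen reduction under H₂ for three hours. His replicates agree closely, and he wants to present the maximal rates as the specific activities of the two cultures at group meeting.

Those activities could be about half of what the extracts can deliver, however well the replicates agree. Anoxic handling alone may not stop cleared extract from stalling early. He should pass each supernatant through a desalting column in anoxic buffer, remeasure protein, and dilute to 0.5 mg/mL with fresh reduced glutathione at 2.5 mM final. Desalting raises the rate, and the thiol helps it last. The benefit is untested with NADH or dithionite activation or pure H₂, so he should first compare untreated, desalted, and desalted-plus-glutathione portions under his own conditions.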